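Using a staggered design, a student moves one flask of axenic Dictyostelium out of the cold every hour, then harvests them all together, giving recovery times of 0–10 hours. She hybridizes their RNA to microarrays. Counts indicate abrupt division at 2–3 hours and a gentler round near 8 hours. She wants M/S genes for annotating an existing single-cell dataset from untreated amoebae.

Each array averages cells that share a recovery time, so it reflects both their cycle position and any lingering effect of chilling. Counts register division only after the relevant transcripts have peaked.

Question 1. Why not compare the 2–4 hour flasks with the 6–8 hour flasks?

Answer. The supposed M/S group would contain the G2 growth peak, while the reference would contain much of the real M/S peak. The signature could come out reversed, whichever instrument measures it.

Question 2. Which flasks should she use?

Answer. She should select genes peaking at 5–7 hours, before the second division, that are significantly higher than at 3 hours. She should omit 0–2 hours, when some mitotic genes rise but few M/S markers of untreated cells do.

Question 3. How can she check these lightly supported timings?

Answer. She can group varying genes by peak hour and test hypergeometric overlap with single-cell cytokinesis and growth markers, restricting the background to genes measured on both platforms. Those overlaps settle her windows. Independent validation needs something else, such as a PCNA reporter.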